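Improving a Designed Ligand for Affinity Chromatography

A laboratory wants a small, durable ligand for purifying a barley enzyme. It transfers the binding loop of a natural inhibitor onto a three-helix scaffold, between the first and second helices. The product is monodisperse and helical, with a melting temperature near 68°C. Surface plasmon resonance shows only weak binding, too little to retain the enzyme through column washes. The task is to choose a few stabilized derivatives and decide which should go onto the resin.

Data like these can arise when a protein is almost fully folded but seldom adopts the shape its partner recognizes. If f is the binding-competent fraction, a simple model gives apparent KD = intrinsic KD / f. Shifted or splayed helices can make f small while the bundle remains helical, monodisperse and resistant to heat.

Crosslinking only around the loop may therefore miss the best ligand. Helices act as stiff rods, so fastening their remote ends could change how the loop is presented. Such a scaffold disulfide can tighten binding by over an order of magnitude and surpass local crosslinks, even in an already stable protein.

Begin by establishing what is attainable. Mutate the natural inhibitor to remove the enzyme contacts absent from the graft, and measure its affinity. A design already at this benchmark has less to gain.

Next, list interhelical residue pairs throughout the bundle with Cβ separations of roughly 3.5–4.5 Å and a modeled χ3 close to ±90°. Discard those that replace enzyme contacts or residues supporting the loop's shape.

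The decisive step is to distribute the candidates. One variant should join helices one and two at the ends farthest from the loop. Another should bridge the region of the graft junctions, and another should attach the motif to helix three.

Assay every derivative with the parent, including any intended only to extend column life. Locate each KD with a broad range, such as 5 nM to 50 µM, and refine it with a separate twofold series around that estimate. Allow for slow dissociation.

Finally, rank by affinity and off-rate, because heat resistance cannot certify geometry. Exclude covalent dimers, compare with the benchmark and, where possible, determine the complex structure.

Support for this approach is limited, and its structural explanation remains an inference. Remote sites merit a test in each scaffold, but they are not known to win routinely.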